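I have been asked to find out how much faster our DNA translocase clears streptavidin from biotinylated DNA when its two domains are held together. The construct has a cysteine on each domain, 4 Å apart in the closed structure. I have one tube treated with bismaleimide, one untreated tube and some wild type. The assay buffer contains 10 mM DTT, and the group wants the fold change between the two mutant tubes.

Cysteines this close can form a disulfide unaided, and it may survive 10 mM DTT. I should therefore expect my untreated tube to behave as already locked, shrinking the fold change. I will titrate fresh DTT from 0 to 150 mM against all three proteins. Bismaleimide resists DTT, so a decline confined to the untreated mutant points to a disulfide opening. That may take over 50 mM, though the evidence is thin. I will compare the tubes at the lowest concentration where their untreated-to-crosslinked ratio bottoms out, keeping that DTT present throughout.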